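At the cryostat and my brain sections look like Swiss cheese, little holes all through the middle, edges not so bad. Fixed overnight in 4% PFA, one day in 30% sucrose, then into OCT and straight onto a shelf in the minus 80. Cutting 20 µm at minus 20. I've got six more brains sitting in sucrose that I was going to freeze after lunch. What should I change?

Freeze them faster. Those holes are almost certainly ice crystal damage: a minus 80 shelf cools slowly, and the centre freezes last. One day in sucrose may also have left the middle underprotected.

- Check that the six have sunk. If not, leave them in fresh 30% sucrose at 4°C until they do, often two to three days in total for mouse brains and longer for rat.
- Blot off the sucrose and embed in a small mould with just enough OCT to cover.
- Chill isopentane on dry ice to about minus 50°C in the hood. Hold the mould partly submerged until the OCT is white throughout, usually a minute or two.
- If you have no isopentane, surround the mould with powdered dry ice. Avoid direct liquid nitrogen, which cracks blocks.
- Store sealed at minus 80, and allow 30 to 60 minutes in the cryostat before cutting. Your cutting settings are fine.

Freeze one sunken brain after lunch and section its middle before committing the rest, which can wait a few days. If holes persist, suspect an underfixed centre, especially if these weren't perfused, and give the others another day in PFA before returning them to sucrose.

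Refreezing won't repair today's block, but keep it for antibody tests.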